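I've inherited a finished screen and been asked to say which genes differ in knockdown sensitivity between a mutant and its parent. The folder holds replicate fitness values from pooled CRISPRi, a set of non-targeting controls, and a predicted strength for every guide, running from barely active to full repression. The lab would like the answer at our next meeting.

A quick ranking by area between curves could label some of the most sensitive genes unchanged, even though the mutant tolerates their knockdown less. Nearly all their guides deplete fully in both strains, leaving just a sliver of difference among the mildest ones.

To catch that sliver, I'll fit sigmoids of fitness against strength, allowing midpoints below zero and depletion at the intercept. Then I'll read off mutant minus parent twice for every gene, once averaged over the range and once at strength zero. Negative numbers will mean the mutant pays more. Each difference gets a 95% interval from a paired bootstrap that carries replicate variation. Anything clear of zero on either goes into one combined list, with a note of which found it.

A single badly predicted guide can drag an intercept, so I want several mild guides agreeing, with usable counts. If those are also exhausted in both strains, I'll ask for an earlier timepoint or say I can't tell. How many real hits this adds is uncertain until we retest some individually.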